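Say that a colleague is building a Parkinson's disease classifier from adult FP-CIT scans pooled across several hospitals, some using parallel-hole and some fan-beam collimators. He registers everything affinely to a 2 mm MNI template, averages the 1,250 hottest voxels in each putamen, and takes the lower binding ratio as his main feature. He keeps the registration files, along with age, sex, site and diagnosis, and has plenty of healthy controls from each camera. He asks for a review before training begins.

The feature is likely to carry head size as well as disease. In pooled parallel-hole and fan-beam scans, a fixed hottest-voxel count produces higher ratios in smaller heads, so the classifier could miss mild loss in small-headed patients.

He should read DET = |det(A[:3,:3])| from each registration, with A running from native to template millimeters and voxel-size scaling excluded. Small heads should score high. The first alternative to try is the same feature extracted from round(1,250 × DET^0.6) voxels.

That change halves the trend, or slightly better, on multiple-pinhole images lacking attenuation and scatter correction, but its value on his cameras is unproven. Using only training-set controls, he should regress both features on DET, age and sex, allowing for site.

A positive slope that shrinks, together with a tighter spread, favors the scaled feature. If the slope mostly persists, he should subtract μ × (DET − mean DET) from the original, estimating slope μ and the mean from each camera's controls. An absent slope, or one that scaling turns negative, favors the original unchanged. He should then train on the selected feature and learn the decision threshold from it.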